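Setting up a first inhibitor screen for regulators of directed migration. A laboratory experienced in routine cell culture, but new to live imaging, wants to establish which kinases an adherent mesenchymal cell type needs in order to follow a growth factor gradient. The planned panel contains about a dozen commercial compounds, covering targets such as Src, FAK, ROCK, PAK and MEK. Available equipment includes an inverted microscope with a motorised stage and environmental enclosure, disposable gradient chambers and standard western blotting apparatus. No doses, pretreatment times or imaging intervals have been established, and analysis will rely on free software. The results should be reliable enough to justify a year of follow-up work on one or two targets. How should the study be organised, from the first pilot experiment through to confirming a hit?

Build a dependable chemotaxis assay first, then screen for compounds that impair direction more than speed. Allow roughly three to four months.

1. Establish healthy imaging. Film sparse cells on fibronectin (about 10 µg/ml) with 10x phase contrast every 10 minutes for 12 to 16 hours. Prewarm the enclosure for two hours, and equilibrate chambers and medium overnight to prevent bubbles.

2. Validate the gradient. Check stability with fluorescent dextran, then titrate attractant in about 0.5% serum, starting at 10 to 100 ng/ml for PDGF-BB. Compare gradient, uniform attractant and no attractant. Proceed once directional bias reproduces on three separate days.

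3. Set doses in ordinary plates. Test three or four concentrations around published cellular values, with one hour's pretreatment. Blot a proximal readout, such as FAK Y397 for FAK, paxillin Y118 for Src, MYPT1 T853 for ROCK, MEK1 S298 for PAK and phospho-ERK for MEK. Choose the lowest dose that maintains inhibition throughout the movie without toxicity.

4. Screen in three independent runs per compound. Put drug in both reservoirs, keep DMSO constant at 0.1% or less, and include vehicle every session. An inhibitor of the attractant's receptor makes a good positive control.

5. Analyse blind. Track about 50 cells per chamber with Fiji's TrackMate or Manual Tracking, and calculate forward migration index and speed with the free ibidi Chemotaxis and Migration Tool. Treat runs as replicates and define hits beforehand, for example a halved index with at least 70% of normal speed.

6. Confirm the best two or three. Require a dose response that tracks target inhibition, agreement with a structurally unrelated inhibitor, and the same phenotype with two siRNAs or CRISPR guides. Rescue by wild-type but not kinase-dead protein is the strongest justification for a year's work.

A PAK hit needs one more control. In fibroblasts, inhibited or kinase-dead PAK appears to act as a scaffold that drives excess PI3K signalling, so different inhibitors can agree without catalysis being required. This varies between labs, so check phospho-AKT and spreading in your cells. Then compare vehicle, PAK inhibitor, 10 µM LY294002 and both, with and without a gradient. Provided the gradient response survives LY294002 alone, its recovery with both drugs argues against a strict need for PAK catalysis.

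If chamber throughput is limiting, prescreen with Transwells, accepting that they confound speed and direction. Keep untreated spare chambers early on, since learning to fill them takes practice.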